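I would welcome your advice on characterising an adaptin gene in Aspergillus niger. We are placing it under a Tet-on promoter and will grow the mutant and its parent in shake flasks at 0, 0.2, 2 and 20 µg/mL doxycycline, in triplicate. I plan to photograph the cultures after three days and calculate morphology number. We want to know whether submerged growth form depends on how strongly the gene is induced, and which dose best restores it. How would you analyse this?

Base your conclusion on the individual pellet traits. A level morphology number (MN) could persuade you that induction does nothing, yet there is an inducible A. niger mutant whose flask pellets grow larger and rounder with dose while MN remains equally far below the parent's. The score ignores uniform changes in size, and declining solidity takes away what improving aspect ratio adds. Your strain needs checking for the same behaviour.

First, summarise diameter, area, aspect ratio, solidity and MN for each flask, together with the percentage of fungal area in pellets. Give each its own panel, showing mutant and parent at matching doxycycline concentrations. This step matters most, because it exposes responses that cancel within MN.

Second, see whether solidity, meaning area divided by convex hull area, decreases along with aspect ratio. If so, ask a colleague to conceal the sample names, and inspect some 20 properly segmented pellets for each strain and concentration. Note whether the surface hyphae appear normal or short and overbranched.

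Third, strip the fringe from those images with one fixed setting that does not cut into the cores, and repeat the solidity measurement. Treat the decrease as outgrowth when it disappears after stripping and the affected cultures have a more parental fringe. Solidity then stays out of your dose ranking. Treat it as a defect when it persists or the fringe looks more abnormal. Present that call as an interpretation, as the edge check has not been validated.

Fourth, describe rescue trait by trait. The pelleted percentage can return to the parental level while pellets are still too elongated, even at 20 µg/mL.

For follow-up work, provisionally take the dose nearest the parent in diameter, aspect ratio and pelleted percentage. If 2 and 20 µg/mL tie, carry both forward.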